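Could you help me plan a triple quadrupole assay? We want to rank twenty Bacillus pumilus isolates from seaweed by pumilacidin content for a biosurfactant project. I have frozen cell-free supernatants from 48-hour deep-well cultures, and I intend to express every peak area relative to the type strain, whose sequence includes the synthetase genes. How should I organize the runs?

A peak area in your assay arises only when a strain makes the compound and releases it into the liquid. Neither is assured. Bacillus reference strains can have the genes without detectable lipopeptide, as the B. pumilus type strain illustrates, so you might be dividing by noise. Pumilacidins also remain mostly on the cells you removed. Your supernatants may chiefly show bacillibactin, a siderophore common to many species.

I would proceed this way.

1. Make a chemically verified pumilacidin producer your reference in every batch, and treat the type strain as another unknown.
2. Regrow the panel in LB, tryptic soy and glucose–glutamate medium, taking samples across roughly 8–72 hours.
3. Extract the pellets' surfaces using 50% acetonitrile with 0.1% trifluoroacetic acid. Inject supernatants separately.
4. Set transitions and retention times with the producer, then check each isolate against these and medium blanks.
5. For consistently negative strains, confirm the species by protein fingerprint. Provided the producer worked, report "not detected" with your conditions.

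Strain coverage is thin and trace production remains possible, so state your detection limit too.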